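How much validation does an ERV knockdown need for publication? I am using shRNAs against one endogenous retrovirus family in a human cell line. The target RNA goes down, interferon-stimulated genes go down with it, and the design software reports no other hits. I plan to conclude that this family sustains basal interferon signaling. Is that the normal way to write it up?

The standard routine of searching for matches and confirming knockdown misses indirect losses. Other ERV families can decline too, perhaps because their promoters respond to the signaling you reduced. How often this happens is unknown.

For each hairpin, run RT-qPCR on about five additional expressed families, including dissimilar ones. Verify that the primers exclude your target, and run minus-RT controls. Express the results as 2^(−ΔΔCt) versus reference genes and non-targeting cells. Only a confidence interval excluding a meaningful decrease clears a family. If others decrease, report a multi-family effect, since your target may supply little of the active RNA.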